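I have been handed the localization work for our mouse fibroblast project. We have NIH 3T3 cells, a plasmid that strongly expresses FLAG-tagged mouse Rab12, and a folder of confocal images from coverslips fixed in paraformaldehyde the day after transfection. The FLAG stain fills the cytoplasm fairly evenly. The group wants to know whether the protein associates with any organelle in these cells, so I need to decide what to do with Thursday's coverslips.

I should extract the living cells with cold digitonin before they meet any fixative. Overexpressed Rab12 has a soluble pool that can drown out its Golgi pool. Once that is crosslinked, detergent will not release it, and moving FLAG to the other end would leave the same haze.

I need chilled buffer made of 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate. After two gentle washes, I will give the cells 5 minutes on ice in buffer with 40 µg/mL digitonin. Then come one wash, 5 minutes in fivefold buffer, and another normal wash. Only then will I fix and stain for FLAG and a Golgi marker.

The recipe rests on qualitative HeLa images, and other labs have had mixed results, so I must check it in fibroblasts. I will include unextracted, untransfected and soluble GFP coverslips. Lingering cytoplasmic GFP means I need more digitonin, while a deformed Golgi means less. Whatever remains, I can only call it the extraction-resistant pool.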